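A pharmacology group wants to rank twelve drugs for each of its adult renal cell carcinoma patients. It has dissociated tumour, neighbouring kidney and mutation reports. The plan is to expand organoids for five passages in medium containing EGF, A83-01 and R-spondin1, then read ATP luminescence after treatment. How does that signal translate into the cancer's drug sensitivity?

Every living cell contributes, so measured survival is fT + (1 − f)N, where T and N are tumour and normal survival, and f is the tumour's share of untreated signal. Rankings therefore require f near one.

A83-01 and R-spondin1 help normal kidney but are generally unnecessary for these tumours, so they can lower f during expansion. Omit both from the outset. Retain EGF, which most tumours need even after VHL loss. Verify this by withdrawing each factor from both tissues in parallel, and check mutant allele fractions against the parent tumour before dosing.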